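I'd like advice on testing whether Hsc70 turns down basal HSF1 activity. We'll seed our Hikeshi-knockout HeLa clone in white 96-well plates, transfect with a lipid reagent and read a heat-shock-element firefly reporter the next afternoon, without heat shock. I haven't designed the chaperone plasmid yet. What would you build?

Start with the barrier between where your protein is made and where it acts. Anything left on the wrong side will seem inert. Pseudomonas syringae can make an antibacterial protein without hurting its rivals, probably because it stays inside until drying lets it out.

Your barrier is the nuclear envelope, and deleting Hikeshi removes Hsc70's way through to HSF1. Overexpression won't make up for that, so you would miss the repression. In fact, plain Hsc70 gives more light in these knockouts, perhaps because it keeps cytoplasmic luciferase active for longer.

Build GFP-Hsc70 with a classical nuclear localization signal, so that importin-α/β takes it in. Run a dose series alongside matched untargeted and export-tagged controls, checking each under the microscope. Call it repression when both luminescence and endogenous transcripts such as HSPA1A drop.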